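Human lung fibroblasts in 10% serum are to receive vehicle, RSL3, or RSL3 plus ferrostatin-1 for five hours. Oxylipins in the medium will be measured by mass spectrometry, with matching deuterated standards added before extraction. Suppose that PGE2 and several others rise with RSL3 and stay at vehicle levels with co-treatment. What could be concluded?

Uneven extraction is the familiar worry, but the standards added beforehand correct for it. More troubling is that the attribution hangs on the difference made by one inhibitor. When a compound reaches two contributors to a signal, its known target is held responsible for both. Gadolinium, used to measure a neuronal sodium leak, appears also to block an opposing current, so the leak is underestimated.

Here the second contributor would push the estimate upward. Ferrostatin-1 can reduce prostaglandin release from healthy mouse fibroblasts, and may do so in human ones. An intact response on a lowered baseline could then pass for full rescue.

We could conclude only that concentrations rose with induction and stayed at untreated levels with co-treatment, with basal suppression not excluded. To go further, repeat with a ferrostatin-1-only group and test the induction-by-inhibitor interaction in a two-way ANOVA on log concentrations. True rescue should bring co-treated cultures close to that group. Incubate cell-free medium alongside, because dying cells can stop clearing oxylipins already present, and report net release only where RSL3 cultures exceed both that medium and vehicle.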